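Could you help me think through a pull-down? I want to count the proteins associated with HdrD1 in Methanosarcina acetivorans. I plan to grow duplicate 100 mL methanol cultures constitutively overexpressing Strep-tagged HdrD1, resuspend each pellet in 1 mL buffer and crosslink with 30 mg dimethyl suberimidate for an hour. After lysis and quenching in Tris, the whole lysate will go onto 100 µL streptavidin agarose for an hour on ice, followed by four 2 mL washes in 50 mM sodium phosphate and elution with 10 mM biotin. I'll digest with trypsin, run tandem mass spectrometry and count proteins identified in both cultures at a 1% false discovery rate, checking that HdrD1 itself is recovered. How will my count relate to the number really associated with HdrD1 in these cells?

Suppose the experiment yields a long list, with HdrD1 recovered and the duplicates agreeing, yet most entries prove not to be partners. Working backwards, the mass spectrometry is probably blameless, because a 1% false discovery rate limits wrong identifications and says nothing about why a protein was in the tube. Recovering HdrD1 shows only that capture worked. The unexamined step is binding to the resin, where background would recur in both cultures.

For that background to be harmless, it would have to contribute far fewer proteins than the true partners, which plausibly number from a few to a few tens. Here, milligrams of crosslinked whole lysate meet the beads, and the washes contain no added salt or detergent. Four washes remove free liquid well, but leave adsorbed proteins and trapped aggregates. Biotin elution adds some selectivity, yet carryover of roughly one part in ten thousand would still supply hundreds of nanograms, enough to identify many abundant methanogenesis enzymes, ribosomal proteins and chaperones. Substantial background is therefore very likely.

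A second risk is that overexpressed HdrD1 becomes crosslinked to chance neighbours or to chaperones handling excess bait. An hour with roughly 0.1 M crosslinker, quenched only after lysis, gives ample opportunity. Some weak or membrane-bound partners will be missed, but probably too few to offset these additions.

The count will most likely overestimate the true number, plausibly severalfold or more, and this design cannot show by how much. The untagged parent strain should go through identical crosslinking and purification, with only proteins quantitatively enriched over it counted as candidates. Quenching before lysis, using less crosslinker and including an unrelated tagged protein at similar abundance would help separate specific association from chance crosslinking.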